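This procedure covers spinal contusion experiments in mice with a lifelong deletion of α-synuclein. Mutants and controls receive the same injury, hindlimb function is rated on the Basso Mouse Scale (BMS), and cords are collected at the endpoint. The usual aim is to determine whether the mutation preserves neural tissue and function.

1. Obtain untreated scores at baseline, days 1, 3 and 7, then weekly. These define recovery, but weak dopamine drive may cost mutants some two points despite greater axon sparing and normal activity.
2. After scoring on days 7 and 14, dose both genotypes with intraperitoneal SKF-81297, 1 mg/kg. This is the essential step, because direct D1/D5 stimulation can reveal circuits that survive unused.
3. Repeat the rating 15 minutes afterwards with unchanged, blinded observers. Flag scores of 4 or higher, which mark plantar stepping.
4. Time movement for 10 minutes, drugged and undrugged, to detect general arousal.
5. Compare within-mouse gains across genotypes, preferably against randomized vehicle to allow for retesting. Temporary, mutant-only gains without arousal suggest inadequate drive. Matching gains suggest nonspecific facilitation, and absent gains leave the cause open.
6. Count axons and neurons to about 600 µm from the epicentre, by sex, because protection requires anatomical evidence.
7. Report rescue as reversibility only. The test is sparsely validated, so consider similarly impaired controls to check that starting score does not explain the response.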